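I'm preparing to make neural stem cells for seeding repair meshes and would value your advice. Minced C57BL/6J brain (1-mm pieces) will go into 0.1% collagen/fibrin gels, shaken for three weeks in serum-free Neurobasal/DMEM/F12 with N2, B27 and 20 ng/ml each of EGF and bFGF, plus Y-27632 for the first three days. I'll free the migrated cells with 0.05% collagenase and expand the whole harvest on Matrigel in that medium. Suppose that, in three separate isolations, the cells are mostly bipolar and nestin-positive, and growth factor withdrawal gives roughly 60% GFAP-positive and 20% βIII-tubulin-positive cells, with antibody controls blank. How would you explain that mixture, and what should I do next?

The harvest is selected by migration and growth, so the first concern is that meningeal or perivascular fibroblasts and macrophage-type cells could come along. Bipolar shape and nestin would not exclude all of these, and blank antibody controls say nothing about cell identity. To explain the result, however, contaminants would have to make up much of the culture and produce both GFAP-positive and βIII-tubulin-positive progeny. That is unlikely. Serum-free medium with EGF and bFGF favours neural precursors, macrophages expand poorly without their own growth factors, and neither contaminant would readily give 60% GFAP-positive cells. A minority could still sit in the unstained fraction.

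The implied comparison is with the same cells before withdrawal, and treating that baseline as zero may be wrong, since neural stem cells can themselves express GFAP. This could inflate the apparent astrocyte yield, although it would not undermine neural identity. Staining a parallel undifferentiated culture would measure it.

Finally, the percentages describe a population. Separate glial and neuronal progenitors could give the same totals as individually multipotent cells, and repeating the isolation would reproduce that ambiguity. Prolonged expansion in these mitogens favours self-renewing precursors, but only clonal analysis can settle their potency.

The likeliest explanation is a culture of neural stem and progenitor cells differentiating with the usual astrocytic bias after mitogen withdrawal. The remaining 20% or so, assuming the markers do not overlap, probably includes undifferentiated and oligodendrocyte-lineage cells. The next step is to expand verified single cells, confirm that they form secondary clones, and test whether individual clones yield neurons, astrocytes and oligodendrocytes using MAP2, GFAP with S100β, and O4. Sox2 and Iba1 staining can accompany this, followed by attachment, survival and differentiation tests on the meshes.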